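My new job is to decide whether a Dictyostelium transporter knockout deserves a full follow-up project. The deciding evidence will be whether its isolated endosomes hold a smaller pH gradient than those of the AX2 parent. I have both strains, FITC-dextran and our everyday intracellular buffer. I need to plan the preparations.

I could miss a real difference by running down both gradients. AX2 vesicles clump and lose acidity when isolated above about 25 mM monovalent ions, and I can't count on ATP to bring it back. Quick, cold isolation in low-salt HEPES/Tris with 210 mM sucrose yields acidic vesicles, though that is experience rather than a side-by-side result. Since labs disagree about the salt effect, I'll first compare pH and clumping in both buffers for each strain. Unless ours performs equally well, I'll judge the knockout using the sucrose preparations.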